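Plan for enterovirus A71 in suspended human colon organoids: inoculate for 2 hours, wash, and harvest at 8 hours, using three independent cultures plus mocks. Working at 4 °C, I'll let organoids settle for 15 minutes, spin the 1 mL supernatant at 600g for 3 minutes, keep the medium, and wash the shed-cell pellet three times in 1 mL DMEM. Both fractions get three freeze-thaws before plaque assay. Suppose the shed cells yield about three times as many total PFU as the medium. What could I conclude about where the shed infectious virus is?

The cell pellet starts out bathed in virus-containing medium, so free virus carried over with it could be counted as cell-associated. However, if roughly 50 µL remains after each spin, the pellet initially retains about 5% of the free virus, and three 1 mL washes dilute that roughly another 8,000-fold. That cannot account for a fraction holding three times as much as the entire medium. Free virions, at about 30 nm, will not sediment appreciably in 3 minutes at 600g, and working at 4 °C limits further replication and release during handling.

I could therefore conclude that, at 8 hours, most of the shed infectious virus is associated with shed cells: about 75% of the recovered PFU, against 25% in the medium. Both fractions receive the same three freeze-thaws, which release virus from cells and are well tolerated by this non-enveloped virus, so their totals are comparable. I would report the cell-associated percentage for each of the three cultures, with the mean and spread, alongside the mock results.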